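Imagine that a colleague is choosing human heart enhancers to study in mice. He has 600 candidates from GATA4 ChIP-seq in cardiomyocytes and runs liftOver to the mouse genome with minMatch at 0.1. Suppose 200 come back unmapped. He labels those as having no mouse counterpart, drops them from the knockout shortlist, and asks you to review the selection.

Those 200 are so far only "not mapped by liftOver". An independently built alignment can place peaks that liftOver misses, so he may be discarding usable enhancers. He should query all 600 against Ensembl EPO on matching assemblies and call a candidate non-alignable only if both sources fail. A match from just one source could be wrong, so before designing a knockout he should confirm that at least 10% of its bases align and that the flanking genes correspond. Recovered candidates that pass belong back on the shortlist.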